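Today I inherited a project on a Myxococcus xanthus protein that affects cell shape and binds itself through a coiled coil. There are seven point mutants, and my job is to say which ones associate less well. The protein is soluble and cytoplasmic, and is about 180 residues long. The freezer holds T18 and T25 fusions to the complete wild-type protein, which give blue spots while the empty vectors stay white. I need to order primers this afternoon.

The standard plan is to mutate the full-length fusions, and its weakness is that it can conceal defects when a membrane anchor holds an interacting domain in the periplasm. Such fusions may stay positive regardless of the mutation, perhaps because the membrane concentrates them or because native partners link them. For that kind of protein I would cut away the anchor and test the domain in the cytoplasm.

Mine, however, is already soluble and cytoplasmic. It has no anchor to remove, and it never meets periplasmic partners. Trimming it would gain nothing and might cost me part of the binding surface, so the plasmids in the freezer are the right starting point.

I'll order mutagenic primers and put each change into both complete fusions. I'll spot the pairs next to wild type and empty vectors on plates containing 40 µg/mL X-gal and 100 µM IPTG, and read them after a night at 30°C. If a mutant is paler and a blot shows normal amounts of both fusions, I'll report weaker self-association.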